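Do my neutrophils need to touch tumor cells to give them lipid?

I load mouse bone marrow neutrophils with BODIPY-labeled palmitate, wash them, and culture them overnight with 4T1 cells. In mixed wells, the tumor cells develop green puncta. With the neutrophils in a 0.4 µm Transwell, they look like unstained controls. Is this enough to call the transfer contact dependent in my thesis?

A Transwell reports only the lipid whose carrier can cross its pores. Albumin and exosomes pass at 0.4 µm, while larger vesicles and budded droplets may stay behind, so your result cannot yet support that claim. Repeat it with an unfiltered conditioned medium arm at a matched cell ratio.

Culture labeled, washed neutrophils without dye for about 24 hours. Clear the medium at 300 × g for five minutes, retain any floating layer, and check microscopically for leftover cells. Crucially, do not sterile-filter, freeze, or spin it harder, since you could lose the very material you are testing. Add 500 µL per well to 4T1 cells in a 24-well plate, and take confocal stacks at 6 and 24 hours. Give control wells the last neutrophil wash.

Internal signal from the medium, with dark wash controls, means contact is not required. If the Transwell stays negative, large carriers are plausible, although evidence for that explanation is thin. Test it by filtering an aliquot at 0.4 µm. Suggest contact dependence only if both separated formats fail while mixed wells work.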